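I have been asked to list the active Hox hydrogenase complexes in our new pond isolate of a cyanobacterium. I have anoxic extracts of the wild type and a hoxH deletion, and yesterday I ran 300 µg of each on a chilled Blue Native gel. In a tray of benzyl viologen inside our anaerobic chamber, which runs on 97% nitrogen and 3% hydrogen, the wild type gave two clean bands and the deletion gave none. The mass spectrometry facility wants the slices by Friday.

Before cutting, I should consider the substrate. My tray received about thirtyfold less hydrogen than pure gas would supply, and complexes tolerate that shortage unequally, so even a major one could be invisible. I will seal a fresh gel in anoxic 1 mM benzyl viologen, flush the vessel with 100% H2 at the vented station, and keep it under that gas until no new bands appear. Its bands, minus any in the deletion, become my list. The evidence comes from one enzyme, so a matched duplicate under chamber gas will show whether mine behaves similarly.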